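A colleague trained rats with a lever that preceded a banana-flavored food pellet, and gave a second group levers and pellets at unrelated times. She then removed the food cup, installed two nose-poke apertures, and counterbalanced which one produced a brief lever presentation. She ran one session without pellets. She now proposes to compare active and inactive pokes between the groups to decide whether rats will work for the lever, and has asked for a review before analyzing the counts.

The lever predicted food, and that makes her single session a standard, reasonable design. Food cues commonly reinforce a new response within one test, in procedures that describe no habituation to the apertures.

A first test is more doubtful when the cue predicted ethanol. Preference may then be visible only in some later sessions and only in sign-trackers, the rats that engage the lever, which is why about four daily tests are advisable there. Exploration of unfamiliar apertures is an unconfirmed explanation for that delay, and brief habituation does not necessarily remove it. The evidence comes from one laboratory's ethanol work and gives her no reason to extend a pellet experiment.

She should proceed as proposed. The estimate is (active − inactive) in paired rats minus (active − inactive) in unpaired rats, tested through the group-by-aperture interaction and reported with a confidence interval. The inactive aperture accounts for general poking, and the unpaired group accounts for the appeal of a moving lever. Since laboratories differ, she should confirm the pattern in her usual plot of both apertures, then write it up.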